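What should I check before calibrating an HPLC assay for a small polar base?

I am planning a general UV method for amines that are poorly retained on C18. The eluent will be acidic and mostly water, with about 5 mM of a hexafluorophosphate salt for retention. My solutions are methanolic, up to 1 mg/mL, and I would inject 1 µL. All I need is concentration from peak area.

Check whether the methanol affects your peaks, however negligible a microlitre seems. Under the conditions you describe, 1 mg/mL nicotine gives distorted peaks that vary from injection to injection, even at less than 0.1% of the void volume. It is not established whether other bases, or other chaotropic anions, share this behaviour, so test each analyte.

Overlay replicate injections of your highest standard at your actual solvent and volume, looking at the profiles as well as the integrals. Then run the same load dissolved in mobile phase.

- If both sets are well formed and consistent, keep your method.
- If only the mobile phase set is, switch to that diluent. If you cannot, add salt or inject less. With nicotine, either 20 mM hexafluorophosphate or a 0.5 µL injection is enough.
- If neither is, something beyond the diluent is involved, but more salt or less volume is still worth trying first.

Recheck whatever you change, and build the calibration only when the replicates show the same good shape.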